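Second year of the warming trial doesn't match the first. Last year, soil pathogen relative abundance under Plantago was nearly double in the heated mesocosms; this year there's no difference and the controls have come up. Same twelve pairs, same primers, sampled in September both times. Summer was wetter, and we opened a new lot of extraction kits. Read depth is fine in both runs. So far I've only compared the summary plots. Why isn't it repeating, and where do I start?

My best bet is that the difference is real and the wet summer is behind it. If warming favoured pathogens partly by drying the soil or stressing the plants, rain could erase that effect while encouraging other pathogens in the controls. Another year of Plantago growth may also have let the controls catch up. The kit lot is less likely, since it should affect both treatments alike unless they were extracted in separate batches.

Start with the data you have. Process both years' raw reads together, with identical settings and the same taxonomy and guild databases, because a changed annotation alone can move the pathogen total. Plot each pair across years, then split the total into its ten or so largest taxa. If last year's responders have risen in most controls, that suggests catching up. Different taxa rising points towards weather, especially if they are splash-dispersed leaf pathogens. Check their hosts too, since parasites of moss or weeds also count as plant pathogens and could have spread in a wet summer. If one dominates, look at photographs for its host and reanalyse both years without it. If two or three mesocosms drive either year, the original effect may have been fragile, or labels may have been swapped.

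Next, check the logger records to confirm that the heaters held their temperature difference, and compare soil moisture for the month before each sampling. Look in your extraction blanks for the taxa that rose, too. Then test the treatment by year interaction in a mixed model on logit-transformed proportions, with pair and mesocosm as random effects. Significance in only one year does not itself show that the effect changed.

If you have frozen soil, re-extract four to six pairs from each year with the new lot, and sequence them in one run alongside their original DNA and a blank. If the old DNA no longer shows the effect, suspect the PCR or run. If only the re-extractions lose it, suspect extraction or storage. If both years reproduce, report a warming effect that depends on year.

Should it remain unclear, qPCR of the leading taxa will show whether they increased or other fungi declined.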